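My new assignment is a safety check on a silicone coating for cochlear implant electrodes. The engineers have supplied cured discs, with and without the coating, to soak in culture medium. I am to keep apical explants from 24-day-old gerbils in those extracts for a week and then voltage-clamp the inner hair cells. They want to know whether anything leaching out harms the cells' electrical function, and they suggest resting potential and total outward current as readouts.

First I must lower free calcium in every extract to about 40 µM, using roughly 2.2 mM HEDTA and verifying each one. That increases resting transducer current, which helps the cells keep their BK channels working. In ordinary medium they would be recordable for eight days, but fast BK would disappear by about day 5 and immature I_K1 would climb to around 100 pA by day 8. I could then blame the coating unfairly, or miss damage because controls had no BK left either.

The suggested readouts won't do. A large delayed rectifier keeps outward current substantial, and I_K1 can hold the resting potential steady. I'll measure BK near −25 mV, 0.7–1 ms after leaving −84 mV, and look for I_K1 activating during negative steps from −64 mV, keeping leak fits away from very negative voltages.

I need both acute cells and week-old cultures in uncoated-disc extract, especially as the expected timings rest on small samples. If the coating does reduce BK, I'll check whether it blocks transduction, which could cause that indirectly.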